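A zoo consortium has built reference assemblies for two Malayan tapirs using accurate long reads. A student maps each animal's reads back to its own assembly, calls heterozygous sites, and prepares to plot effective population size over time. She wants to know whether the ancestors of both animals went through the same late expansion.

**Which PSMC runs does she need?** Each tapir needs `-p` patterns `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with everything else fixed.

**Why would the two finer patterns be insufficient?** Both split the first interval, which may eliminate a false expansion in one tapir yet invent one in the other. Only the unsplit run exposes the invention.

**Which curves should she keep?** For each animal, she keeps the one with the weakest one-interval spike, even if the patterns differ. That does not guarantee truth, so any contrast between the tapirs must also appear with matching patterns.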